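# Sexing moths by sex chromatin: large nuclei can mislead

## Late female larvae can have male-looking nuclei

Copies of the W chromosome form a dark body in the polyploid nuclei of female moths. The large nuclei of late larvae seem ideal for finding it, but the body does not always grow with the nucleus.

In the Malpighian tubules of *Lobesia botrana* females, the body is single and clear in the lower-ploidy nuclei of third instars. In the highly polyploid nuclei of fifth instars it is tiny, and some nuclei show none, just like male nuclei. In adults it splits into several smaller bodies.

A well-stained negative from a late larva therefore does not establish a male. Calling every negative male risks undercounting females or mixing them into male samples. Be alert whenever you infer sex, or the lack of a W, from large nuclei alone.

## Why the body is hard to see

One possible explanation is that transcriptionally active parts of the W keep its copies from forming one large body. Where a nucleus shows none, a tiny body could instead have been overlooked.

## Use third instars

To see a clear body, use the oval, lower-ploidy nuclei of third instars. Brief fixation in Carnoy fixative followed by 1.5% lactic acetic orcein is a workable preparation. Include independently sexed controls of the same stage to confirm that your calls are accurate.

If you must score late larvae, first sex about 20 females and 20 males by their gonads, then blindly score about 30 tubule nuclei from each. Rely on late-stage scoring only if the sexes separate cleanly. Otherwise, the first thing to try is sexing each larva by its testes or ovaries during dissection.

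## Close relatives differ

*Grapholita molesta* has a milder form, with a relatively small body in fifth instars and fragments in adults. Third instars give a clearer body here too. In contrast, *Grapholita funebrana* and *Eupoecilia ambiguella* keep one large body at high ploidy, so their fifth instars are reasonable material.

For another species, do not assume that a relative's pattern holds. Start with young larvae where you can, and run the check before recording any late-stage negative as male.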